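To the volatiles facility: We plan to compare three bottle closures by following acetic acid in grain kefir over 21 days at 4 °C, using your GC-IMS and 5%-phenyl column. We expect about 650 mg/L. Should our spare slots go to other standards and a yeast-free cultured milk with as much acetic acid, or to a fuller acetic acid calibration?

Reply: Calibration assumes that a peak in the standard's position belongs to your compound. When the target responds weakly, a neighbour can supply that entire signal, however good the curve.

Your grains make ethyl acetate and diacetyl, which together can imitate three acetic acid peaks, while the acid can go unseen even at 700 mg/L. You could blame a closure for souring when it merely retains aroma.

Take the first option, because some labs resolve these compounds and this setup needs checking. Run the acid, ethyl acetate, diacetyl and ethanol separately, then the cultured milk. If the milk lacks the peaks, acid is unlikely to explain them in kefir, so compare closures by a separate assay. If diacetyl overlaps the acid, we can try a drift tube near 120 °C or a polar column.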